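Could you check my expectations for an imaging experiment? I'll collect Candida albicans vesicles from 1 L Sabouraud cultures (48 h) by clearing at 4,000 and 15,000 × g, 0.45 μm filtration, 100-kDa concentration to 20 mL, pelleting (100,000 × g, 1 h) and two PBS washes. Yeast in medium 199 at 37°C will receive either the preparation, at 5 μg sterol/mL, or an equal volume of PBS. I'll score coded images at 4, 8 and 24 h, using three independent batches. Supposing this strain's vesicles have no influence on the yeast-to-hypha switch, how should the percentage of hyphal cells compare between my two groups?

Medium 199 at 37°C and near-neutral pH is a strong hyphal stimulus, so with inactive vesicles, any difference would have to come from something else in the preparation.

The obvious candidate is spent medium. A dense 48-hour culture can contain farnesol and other small molecules that affect filamentation, and your PBS control has none of them. However, free molecules of that size pass through a 100-kDa membrane, so they aren't concentrated along with the vesicles. If each spin then leaves roughly 0.2 mL of liquid and you resuspend in 20 mL, two washes dilute them about 10,000-fold, before further dilution into the assay. Farnesol starting at tens of micromolar would end up at nanomolar levels or below, whereas inhibition generally takes micromolar concentrations. Residual acid and glucose disappear in the same way. Some farnesol could persist within vesicle membranes, but an effect of that cargo would be an activity of the vesicles, which your supposition excludes.

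Large nonvesicular material, such as mannoprotein or medium aggregates, could survive washing by pelleting each time. To change the result, though, it would have to override both the temperature and medium cues in a substantial share of cells. There is little reason to expect that from the residue in a cleared, filtered and washed preparation.

You should therefore expect essentially the same percentage of hyphal cells in both groups at 4, 8 and 24 hours, with no consistent difference across batches. Assuming a normally filamenting strain and a modest inoculum, most cells should have germ tubes or short hyphae by 4 hours and longer filaments by 8 hours. By 24 hours, tangled growth and some renewed budding may make counting less precise, but this should affect both groups alike.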